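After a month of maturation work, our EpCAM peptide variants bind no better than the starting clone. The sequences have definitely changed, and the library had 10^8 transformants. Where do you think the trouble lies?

Most likely your selection isn't rewarding affinity, so neutral variants drift through. I'd consider these causes in order:

1. Avidity or excess target hides improvements. If the parent is detectable monovalently, use monovalent display and soluble biotinylated EpCAM, starting near the parent's Kd and dropping three- to tenfold per round, with an unlabeled EpCAM chase.

2. The assay hides them. Direct ELISA confounds display with affinity, so compare by solution competition or SPR.

3. You selected for growth or tag binding. Check target-free controls, deplete on the tag and alternate beads.

4. The existing contacts are already optimal. If the core persists while other positions wander, fix it and add four to six random flanking residues, or randomize any untouched loops.

Start with a competition ELISA on the parent and ten variants. If they match, reselect your existing library before rebuilding, since 10^8 is usually enough. If that fails and all your primary hits were weak, a clone that enriched early and dominated may mature further, even if ELISA-negative. Check that its recovery depends on EpCAM.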